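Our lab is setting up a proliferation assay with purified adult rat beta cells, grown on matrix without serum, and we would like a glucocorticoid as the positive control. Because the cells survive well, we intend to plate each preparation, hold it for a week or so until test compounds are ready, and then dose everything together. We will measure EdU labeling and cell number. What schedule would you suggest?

Have the compounds ready before you isolate the cells. A week of waiting can cost you the positive control, because these cultures may stop responding to glucocorticoids by day 6 although they remain alive.

Take a baseline live count the day after plating and start vehicle, test compounds and 0.1–1 µM methylprednisolone that day. Do not start later than day 3. Refresh medium and treatments every third day. If you need a later readout, lengthen the treatment, since continued exposure brings cells into cycle for around two weeks.

A convenient schedule is treatment on days 1–12 with 10 µM EdU for the last 72 hours. Count whole parallel wells with Hoechst and propidium iodide, and compare with both baseline and vehicle. The positive control should give about half as many cells again.

Should a plate dosed late show nothing, call it inconclusive and repeat with early and delayed starts of equal duration, each with vehicle wells of the same age. Support for this window is limited, and it is not established for other mitogens, so compare start days for your test compounds too.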